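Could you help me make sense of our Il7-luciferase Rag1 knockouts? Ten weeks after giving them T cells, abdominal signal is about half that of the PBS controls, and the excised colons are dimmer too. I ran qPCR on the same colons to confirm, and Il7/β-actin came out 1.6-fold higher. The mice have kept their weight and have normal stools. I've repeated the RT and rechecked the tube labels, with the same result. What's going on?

Both results are probably right. Light reports total reporter output from the colon, whereas Il7/β-actin reports expression relative to the average cell. A colon with fewer IL-7-producing cells can be dimmer even if each one makes more.

I would consider these explanations, in order:

1. The epithelium has shrunk while expressing more Il7 per cell. Surplus IL-7 can drive colonic epithelial expansion in lymphopenic mice, and T cells can reverse it by consuming the cytokine. Your PBS controls may therefore be the hyperplastic group, which fits with the recipients looking healthy. Losing epithelium dims the image but largely cancels in qPCR, since Il7 and β-actin are lost together. IL-7 receptor signaling also appears to repress Il7, so consuming the surplus could explain your rise. This feedback is unsettled and may not hold in every colony, so check it in yours. Compare crypt height, epithelial cells per crypt and Ki67 staining. Roughly threefold fewer producers would reconcile your numbers.

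2. The denominator has changed. T cells can alter tissue composition and β-actin expression, and 1.6-fold is only about 0.7 cycles. Check raw Actb Cq values at equal input, then renormalize to Hprt and Tbp, and separately to Epcam. Simple dilution by T cell RNA would lower your ratio, so it cannot explain the rise.

3. The two assays sampled different things. If the RNA came from one short piece, it may have missed the region that dimmed. Redraw your imaging regions to match that piece.

4. The reporter is not tracking the endogenous gene, or luciferin delivery differs. Excised colons still depend on the injected substrate, so use a lysate assay with excess luciferin to remove that variable.

The quickest test is to run luciferase, Epcam and the extra references on your existing cDNA, with no-RT controls because the reporter is probably intronless. If luciferase mRNA rises along with Il7, the reporter is faithful, and cell number or light production explains the gap. If it falls while Il7 rises, trust the endogenous transcript for conclusions about regulation.

Next time, record colon length and weight, split each colon lengthwise for a Swiss roll and for RNA and lysate, and express results per whole colon too. If it remains ambiguous, count and sort EpCAM-positive cells and measure Il7 mRNA and pre-mRNA in those. If feedback is responsible, Rag1 knockouts also lacking the IL-7 receptor should start with higher Il7 and not change after transfer.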